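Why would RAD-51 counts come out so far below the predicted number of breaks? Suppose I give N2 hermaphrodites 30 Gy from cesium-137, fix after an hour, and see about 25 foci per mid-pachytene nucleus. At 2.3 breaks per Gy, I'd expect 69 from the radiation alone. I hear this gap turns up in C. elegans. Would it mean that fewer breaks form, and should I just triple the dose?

**Best answer:** That count would fit the known response. Over 10 to 30 Gy, such nuclei add about 0.7 foci per Gy to a background of about five, so the gain is around a third of the prediction.

The explanation is still unresolved. There may be fewer breaks than calculated, some may be repaired quickly or without RAD-51, or the assay may miss foci. Your count can't separate those possibilities, so it wouldn't show how many breaks formed.

Tripling the dose changes more than the number. Normally about 80% of foci lie on the chromosome arms. The spread becomes even at 60 Gy, and at 100 Gy foci favor the center and mid-pachytene axes are about a quarter longer. Counts still fall below prediction at those doses.

Findings are mixed across labs, so establish your own yield. Stain 0, 10 and 30 Gy samples together and score about six gonads each. Where foci merge, divide track length by the mean single-focus diameter. Pick your dose from that curve, report the numbers as foci, and stay within 30 Gy if you need normal positions.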